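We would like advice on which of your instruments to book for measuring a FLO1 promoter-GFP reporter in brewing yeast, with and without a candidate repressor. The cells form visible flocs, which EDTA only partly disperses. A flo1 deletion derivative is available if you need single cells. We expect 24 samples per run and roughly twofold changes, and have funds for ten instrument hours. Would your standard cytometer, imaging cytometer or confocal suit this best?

Book the standard cytometer for the flo1 deletion and the imaging cytometer for the flocculent parent, and base conclusions about flocculating yeast on the parent. Twofold changes are easy to resolve in single cells, but removing flocculation changes their exposure to oxygen and nutrients, and losing Flo1 might itself alter how its promoter responds. Having the deletion in both strains won't necessarily cancel this out, so it is a stand-in only if the repressor's effect agrees between backgrounds.

I would divide the ten hours like this:

1. Spend one hour on a pilot. Check the deletion under a microscope first, since brewing strains can carry extra FLO1 copies or other flocculins. Bring cells without GFP to confirm that even the repressed signal clears autofluorescence.
2. Use three hours on the imaging cytometer for both backgrounds, with and without the repressor. Images distinguish single and budding cells from small clumps, although the cells that EDTA releases may be those expressing the least FLO1.
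3. If the fold changes agree, use about four and a half hours on the standard cytometer for three independent runs of 24 samples. Collect at least 20,000 singlets per sample with 488 nm excitation and a roughly 530/30 filter, gating on scatter area against height and excluding dead cells with propidium iodide. Compare background-subtracted medians at fixed settings. If they disagree, spend these hours on the parent instead.
4. Keep the remainder for a repeat, or for the confocal if the backgrounds disagree. It is the best choice for looking within intact flocs, but too slow for your full sample set.

Harvest at matched growth phase, since flocculation varies strongly as sugar runs out. Wash twice in calcium-free buffer with 20 to 50 mM EDTA, and try adding 0.2 to 0.5 M mannose, which competes for Flo1 binding. Sonicate briefly and pass through a 40 micron mesh just before loading, treating all samples alike.

If much of the parent stays on the mesh, confirm by RT-qPCR for GFP on whole pellets instead, which avoids selecting for the least sticky cells.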